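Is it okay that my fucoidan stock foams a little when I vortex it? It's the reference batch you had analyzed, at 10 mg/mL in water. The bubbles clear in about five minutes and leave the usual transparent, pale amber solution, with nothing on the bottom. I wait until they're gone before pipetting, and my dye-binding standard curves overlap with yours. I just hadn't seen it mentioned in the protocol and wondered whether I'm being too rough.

Yes, that's fine, and you aren't being too rough. Fucoidan solutions often foam a little at 10 mg/mL, and ordinary vortexing won't damage the polymer. A transparent, pale amber solution with no sediment is just what you want, and your overlapping standard curves show that the stock is behaving as it should.

Letting the bubbles clear before pipetting keeps your volumes accurate, so carry on as you are. If you'd like to skip the wait, a brief spin will collapse the foam, or you can mix the dissolved stock by gentle inversion.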